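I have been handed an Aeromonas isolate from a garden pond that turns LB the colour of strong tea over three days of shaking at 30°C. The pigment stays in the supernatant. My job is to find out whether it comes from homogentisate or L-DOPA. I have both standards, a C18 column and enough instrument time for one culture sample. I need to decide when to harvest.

The usual choice would be a dark flask, but free homogentisate can be nearly gone while colour is still deepening, probably because its oxidation products keep polymerizing. I could then see only L-DOPA, which unpigmented cultures also contain, and name the wrong pathway. I will watch a pilot flask to learn when browning starts, then harvest my real culture at its first visible tint and acidify the supernatant. Half a day either way could lose most of the signal. That window rests mainly on one strain, so if I find nothing, I will request a time course.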